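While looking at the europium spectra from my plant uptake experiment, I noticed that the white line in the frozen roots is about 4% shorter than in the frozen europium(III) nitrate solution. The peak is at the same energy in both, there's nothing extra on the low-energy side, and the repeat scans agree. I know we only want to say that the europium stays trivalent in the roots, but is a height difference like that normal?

Yes, a 4% difference is normal, and your spectra support europium staying trivalent in the roots. Europium(II) has its white line about 8 eV below that of europium(III), so reduction would produce a shoulder or separate peak on the low-energy side. You have neither, the main peak hasn't moved, and the agreeing repeats argue against progressive beam damage.

White line height also depends on the atoms around the metal. In the solution, europium is surrounded mostly by water and perhaps some nitrate, whereas in roots it is likely to bind to phosphate or carboxylate groups. That can easily change the height by a few percent. Normalization and mild self-absorption or detector dead time can do the same, so I wouldn't interpret the difference chemically.

There is no need to remeasure. Normalize both spectra with the same pre-edge and post-edge ranges, overlay them, and mark where the divalent peak would appear so readers can see its absence. You could write, "Europium in the roots was trivalent, with a white line at the same energy as the Eu(III) nitrate reference and no detectable Eu(II) feature." Keep the word "detectable", since a few percent of europium(II) could go unseen.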